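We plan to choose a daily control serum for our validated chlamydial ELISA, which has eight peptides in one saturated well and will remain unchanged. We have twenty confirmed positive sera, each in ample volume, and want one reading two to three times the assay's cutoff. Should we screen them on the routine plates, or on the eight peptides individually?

Your peptides share a limited surface, and sharing can depress a score, much as an accurate transcript scores badly when a longer one takes its sequencing reads. Mixed peptides typically read below a serum's best peptide despite antigen excess, probably through loss of two-armed binding, with moderate peptides suffering most. Labs' results vary, so anyone introducing a mixture should check it, with its own cutoff, against separate wells on the same sera.

That loss misleads when one format is used to predict the other. Your control, though, will be used in this very mixture, so any loss is already part of the reading you want.

Use the routine plates. Run the twenty at the usual dilution, pick one that repeatedly falls in your range, and freeze it in single-use aliquots.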